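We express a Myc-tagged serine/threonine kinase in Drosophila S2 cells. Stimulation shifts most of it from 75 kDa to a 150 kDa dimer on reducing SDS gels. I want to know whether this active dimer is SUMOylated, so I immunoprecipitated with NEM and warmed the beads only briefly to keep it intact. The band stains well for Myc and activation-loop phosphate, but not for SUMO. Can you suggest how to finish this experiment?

Keep the intact dimer as your reference, but test for SUMO after deliberately dissociating it. SDS-resistant dimers can display an activation-loop phosphate while concealing SUMO and other phosphosites. This rests on very few kinases, so check it directly in yours.

Split fresh, washed beads into five equal portions. Warm one as before. Incubate the others in reducing 2× SDS loading buffer (4% SDS, 200 mM DTT) at 95°C, provisionally for 5, 15, 30 and 60 minutes. On a Myc blot, find the shortest incubation that moves nearly all the dimer into the monomer band. Fading without a gain in monomer could mean protein loss, and fragmentation or aggregation calls for longer treatment at lower heat.

Now blot the chosen sample and reference side by side for Myc and SUMO. A singly SUMOylated subunit should appear with both antibodies near 90–95 kDa and strengthen as the dimer comes apart. Verify it with a SUMO protease. Include a known SUMO conjugate, because a blank lane is informative only when both detection and dissociation have worked.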